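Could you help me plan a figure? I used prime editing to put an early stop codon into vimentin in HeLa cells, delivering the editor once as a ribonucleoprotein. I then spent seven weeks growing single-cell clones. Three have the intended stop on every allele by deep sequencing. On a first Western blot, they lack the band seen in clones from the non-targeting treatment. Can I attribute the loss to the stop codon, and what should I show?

Yes, the usual comparison with your control clones is the right one.

Protein loss becomes hard to interpret when cells are measured within days of transfection. The editor is still present then, and a targeted nickase can reduce protein without installing an edit. You gave a single dose of ribonucleoprotein seven weeks ago, and it has long since been degraded and diluted away. You also have the genotypes directly from sequencing. There is no reason to add a nickase-only arm or subtract a targeting background.

I would finish the figure this way:

1. Grow the three edited clones and the controls to similar density, and prepare lysates on three separate occasions.
2. Load equal amounts of protein and probe for vimentin. If possible, use an antibody recognizing a region before the stop, so that you can look for a shortened product.
3. Normalize unsaturated band signals to total protein, and express each relative to the control mean.
4. Show each clone's genotype beside its lane.

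If the band remains absent, describe them as sequence-verified homozygous knockouts with no detectable vimentin.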